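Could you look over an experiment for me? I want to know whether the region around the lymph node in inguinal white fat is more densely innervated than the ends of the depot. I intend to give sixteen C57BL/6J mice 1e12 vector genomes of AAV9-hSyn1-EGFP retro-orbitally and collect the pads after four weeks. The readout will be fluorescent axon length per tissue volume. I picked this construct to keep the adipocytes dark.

Hold back the sixteen mice until you know which axons your vector reaches. In this depot, systemic AAV9-hSyn1 can label just a few fibres and miss those positive for tyrosine hydroxylase (TH) or CGRP. Your regional comparison would then describe a small, biased sample of the nerves. Labs have had differing results with it, so test your own stock as follows.

1. Inject a few pilot mice with the batch, dose and route you intend to use. Give a control mouse saline so that you can recognise autofluorescence.

2. Collect the pads at four weeks and co-stain for GFP, TH and CGRP. Do not count on the GFP antibody as a rescue, since it does not bring back axons that the vector has missed.

3. Image near the lymph node and at both ends, using the same settings for the saline tissue. Choose fields without looking at the GFP channel.

4. Identify TH-positive axons and see what share carry GFP above the control level. Repeat for CGRP. This step matters most, because it reveals the nerves that a green image leaves out.

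5. If both classes are well covered in all those regions, go ahead with hSyn1.

6. If they are not, run the same pilot with AAV9-EF1α-EGFP, again at 1e12 vector genomes retro-orbitally. Under these conditions it labels both classes across the depot, though not necessarily every axon. Expect more signal from non-neuronal cells.

7. Turn to the injection, titre and capsid only if neither promoter gives adequate labelling.

When you compare the two, rank axon coverage above dark adipocytes, since you can trace around a bright cell but cannot measure an unlabelled fibre. If EF1α shows the classes that hSyn1 misses, give it to all sixteen mice.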